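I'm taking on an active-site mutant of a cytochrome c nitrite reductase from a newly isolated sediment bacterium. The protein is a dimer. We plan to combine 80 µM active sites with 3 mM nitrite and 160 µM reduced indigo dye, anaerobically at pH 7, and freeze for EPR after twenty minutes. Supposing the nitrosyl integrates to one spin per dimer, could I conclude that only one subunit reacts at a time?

That would be reading capacity from a single snapshot of occupancy, taken with barely more reagent than sites. If binding can be undone, a snapshot shows only the balance between filling and emptying. With filling starved, the balance can pass through any fraction, including a seductively tidy half.

In this tube, filling needs electrons from the dye, and emptying would be NO dissociation. Leaky variants of the better-known enzyme stall at a third to a half for just this reason. They can also take upwards of an hour to load, probably because the proximal ligand is slow to let go. I don't know that this relative does either, but both would lower the count, and I'd be inventing communication between subunits to explain it.

The test is to add a large excess of NO donor after reduction, so that rebinding outcompetes loss. First I'll follow 10 µM sites at the same ratios in a capped 1 mm cuvette, adding 30 equivalents of DEANO at 30 minutes and timing the heme's plateau. Then I'll split the EPR mixture at 30 minutes, freezing half and giving the remainder 2.4 mM DEANO from anaerobic alkaline stock. That half stays capped for an hour, or until the plateau time if longer. If its count, corrected for dilution, nears two per dimer with little change in shape, both subunits can hold NO together, and my lower count can't establish that they take turns. I'd pursue that model if the count stayed at one.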